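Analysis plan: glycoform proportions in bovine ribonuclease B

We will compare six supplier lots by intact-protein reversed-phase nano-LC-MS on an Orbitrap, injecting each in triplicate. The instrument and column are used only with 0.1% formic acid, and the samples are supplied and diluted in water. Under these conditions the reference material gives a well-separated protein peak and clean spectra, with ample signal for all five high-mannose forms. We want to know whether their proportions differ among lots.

Acquire ordinary full scans in formic acid, with no added dissociation.

Extra measures become useful when trifluoroacetic acid (TFA) forms adducts with an intact glycoprotein, splitting its signal and crowding the spectrum. For recombinant human chorionic gonadotropin on an Exactive Plus, minimum-energy All Ion Fragmentation removes most of these adducts, and also replacing TFA with 0.05% difluoroacetic acid makes them mostly undetectable, at a cost in resolution. Our mobile phases contain no TFA, the reference spectra are clean, and even the weakest form gives enough signal. There is nothing for those measures to remove. Added collision energy would also oblige us to show that it leaves glycoform proportions intact, and those proportions are the result we need.

The analysis will proceed as follows.

1. Dilute all lots to the same protein concentration. Keep the column, gradient and source settings constant, so that differences in acquisition are not mistaken for differences between lots.

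2. Inject a blank and the reference material, and confirm the usual retention, signal and spectrum.

3. Run the triplicates in randomized order, repeating the reference during the sequence to reveal drift.

4. Average the spectra across the whole protein peak, so that forms eluting slightly early or late are included. Deconvolute every run with the same charge range and settings.

5. Assign the five glycoforms by their intact masses, which are separated by one hexose, about 162.05 Da.

6. Divide each form's intensity by the sum for all five in that injection. Report the mean and standard deviation for each lot as relative signal.

7. Judge differences between lots against the scatter among replicate injections and reference runs.

Because the existing conditions already give the separation and sensitivity required, all six lots will be measured with the formic acid method unchanged.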